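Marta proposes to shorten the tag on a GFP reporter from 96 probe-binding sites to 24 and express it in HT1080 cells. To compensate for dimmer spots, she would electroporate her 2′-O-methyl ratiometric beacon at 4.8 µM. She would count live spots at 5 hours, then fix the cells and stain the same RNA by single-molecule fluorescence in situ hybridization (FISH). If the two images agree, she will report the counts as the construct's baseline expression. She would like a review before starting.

Counts like these arise in two stages. The cell makes and degrades RNA with probe inside it, and the microscope then detects some fraction of that RNA. Marta's comparison examines only the second stage, since any extra transcripts would appear in both images.

With the 96-site reporter in HT1080 cells, electroporating 1.6–4.8 µM beacon raises mRNA and protein at 24 hours, and more probe gives a larger rise. Whether that extends to 24 sites, or to counts as early as hers, remains open. If it does, her baseline will be too high. Nor can she simply borrow the 0.4–0.8 µM that suits the longer array. I recommend these steps.

1. Titrate from 0.05 to 4.8 µM, fix at 5 hours and perform FISH against the coding region.

2. Pair spots in three dimensions. Divide the number of pairs by the FISH total, and separately by the beacon total. Use two-color FISH on the same transcript as a benchmark for achievable agreement. The lowest dose on the matching plateau becomes the working dose.

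3. Electroporate three samples each with no probe, the working dose and 4.8 µM, keeping the settings identical. Measure reporter mRNA by quantitative RT-PCR at 5 and 24 hours. This is the essential addition to her plan. GFP flow cytometry can supplement it, but protein lags behind RNA.

4. If expression rises, load a non-targeting probe at the same dose. A rise that persists points to a general probe effect, and one that disappears points to binding.

She should keep the working dose if expression matches the no-probe cells, even if 4.8 µM raises it. If the working dose itself raises expression, she should lower it and recheck both detection and expression. If every dose fails one test or the other, she should take her baseline from FISH in beacon-free cells.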